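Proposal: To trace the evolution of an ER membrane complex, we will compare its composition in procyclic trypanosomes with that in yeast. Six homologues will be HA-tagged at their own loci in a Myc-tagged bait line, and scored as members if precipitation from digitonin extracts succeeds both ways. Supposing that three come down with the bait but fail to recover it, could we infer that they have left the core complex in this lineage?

Review: Many readers would worry about artefacts from extra gene copies, but tagging at the native loci adds none. My concern is that absence is inferred from a single compulsory test. When some true cases cannot meet a requirement, their removal looks like a biological pattern. Microbiologists sorting gut bacteria with a sugar-binding protein lose real binders by insisting that each also be detectable before sorting, when some are too rare to see.

Here, discarded homologues would masquerade as evolutionary losses. Genuine subunits can co-precipitate one way only, so the inference would not follow. Laboratories differ in their experience of this, and you should test it for your complex.

Base the comparison on native co-migration, supported by a specific pull-down in either direction. Run untagged cells alongside, because anti-HA can produce its own band near 720 kDa in procyclics. Detergent can also remove a subunit while the others stay together, so follow any missing band with a detergent dilution series before moving the tag or calling the protein merely associated.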